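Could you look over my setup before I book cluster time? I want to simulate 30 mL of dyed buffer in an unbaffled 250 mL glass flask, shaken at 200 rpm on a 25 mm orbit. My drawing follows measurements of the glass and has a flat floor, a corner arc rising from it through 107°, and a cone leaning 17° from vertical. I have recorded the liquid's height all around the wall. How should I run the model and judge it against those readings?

Your 107° arc equals 90° plus your cone angle, so it already meets the cone tangentially. Trouble arises when an arc stops at 90°, leaving a kink that can lower the simulated crest and tail by up to about 15 mm. Your wall has no such kink, so go ahead with it as drawn.

Run a volume-of-fluid model with k-ω SST turbulence, wall cells near 140 µm, gravity and a rotating horizontal acceleration of (2πn)²d₀/2. With n = 3.33 revolutions per second and d₀ = 0.025 m, that is about 5.5 m/s². Ordinary values for surface tension and contact angle will do, and you need not resolve the thin aqueous film.

Plot the height where liquid fraction crosses 0.5 against angle from the centrifugal force. Sample from 0.05 to 1 mm off the wall, and keep the outline that stops changing as you move inward.

Then compare the leading edge, crest and tail separately. Accept a crest that matches or sits up to 3 mm low, and allow more latitude where the tail fades into film.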